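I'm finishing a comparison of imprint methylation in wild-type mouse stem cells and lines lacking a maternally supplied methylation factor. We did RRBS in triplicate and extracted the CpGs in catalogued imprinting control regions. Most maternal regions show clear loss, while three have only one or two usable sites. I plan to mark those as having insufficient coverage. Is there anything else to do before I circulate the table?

Those three loci may have plenty of reads that your extraction removed. A catalogue can represent one differentially methylated region as two intervals, or stop short of its end, and RRBS may cover mainly the omitted part.

Return to the unfiltered calls. For every region, view all covered CpGs between its intervals and for 1–2 kb outside them. Count the usable sites in each part.

If intervening sites hover around 50% in wild type and fall severely in mutants, combine the intervals. If an adjoining run does so across your triplicates, extend through its last CpG and no further.

Next, rescore every line with identical boundaries. Take the mean percentage of methylated reads across all CpGs with at least 20 reads in every sample, including nonsignificant ones. Show the original scores and counts alongside, and verify that wild type remains near half.

Reserve your coverage label for loci still lacking data. Only a few examples support this repair, and it can flatter the effect, so test any important rescued locus in separate lines.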